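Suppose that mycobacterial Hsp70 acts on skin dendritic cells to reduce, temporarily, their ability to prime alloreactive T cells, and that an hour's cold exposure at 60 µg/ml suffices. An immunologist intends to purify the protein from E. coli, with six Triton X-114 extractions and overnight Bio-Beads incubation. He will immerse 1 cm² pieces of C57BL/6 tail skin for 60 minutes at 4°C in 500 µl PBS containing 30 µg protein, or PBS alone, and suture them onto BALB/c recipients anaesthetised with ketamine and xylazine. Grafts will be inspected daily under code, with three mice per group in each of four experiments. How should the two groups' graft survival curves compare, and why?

The Hsp70 curve should be shifted to the right of the PBS curve, but both should fall to zero. Control grafts should be rejected at roughly 8–14 days, and treated grafts probably several days later, although the size of the delay cannot be calculated from the information given.

C57BL/6 and BALB/c mice are fully MHC-mismatched (H-2b versus H-2d). After transplantation, donor dendritic cells migrate from the skin to the draining lymph nodes, where their foreign MHC molecules activate a large population of recipient T cells. This is a major driver of acute rejection. The soak provides 30 µg in 0.5 ml, or 60 µg/ml, for one hour, which is the exposure assumed to be sufficient. The treated cells will therefore prime less effectively, and it will take longer for enough effector T cells to accumulate and destroy the graft.

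The protection will not last because the effect is temporary and the graft remains foreign. Recipient dendritic cells, which were never soaked, will also acquire and present donor antigens, and there is no continuing immunosuppression to restrain that response.

A protein made in E. coli raises the question of endotoxin, which the PBS group would not receive. To overturn the prediction, enough would have to remain to activate the dendritic cells and override Hsp70. Each Triton X-114 extraction removes most of the endotoxin present, so six should leave very little, and the Bio-Beads remove residual detergent. Any trace would tend to hasten rejection, making it an unlikely explanation for longer survival.

With twelve mice per group and coded daily scoring, a consistent delay of several days should be detectable on Kaplan–Meier curves using a log-rank test stratified by experiment. The expected outcome is prolonged graft survival without permanent tolerance.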